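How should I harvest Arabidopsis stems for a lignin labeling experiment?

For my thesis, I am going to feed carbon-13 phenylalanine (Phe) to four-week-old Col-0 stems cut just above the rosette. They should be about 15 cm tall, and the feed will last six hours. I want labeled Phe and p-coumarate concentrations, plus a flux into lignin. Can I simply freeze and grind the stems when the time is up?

Keep the bottom 2 cm separate. After six hours at 0.3 mM, free labeled Phe and p-coumarate are roughly twenty to thirty times more concentrated there than higher up, while unlabeled pools are much alike. Grinding everything weakens your signal and averages very different labeling states. Whether the base captures label from the xylem or absorbs it directly from the feed is unsettled, but the procedure is the same either way.

1. Stand the stems in 1.5 mL tubes holding 0.5 mL of medium, and refill as necessary. Labeled Phe at 0.3 mM is workable for your two pools. Use 1 mM for flux or later intermediates.
2. At harvest, cut off the bottom 2 cm and rinse it three times. Pool ten segments per replicate, then weigh, freeze and extract them.
3. For flux, a workable route is to harvest bases at several times during the 1 mM feed. Release the lignin monomers, multiply their labeled fraction by total lignin, and take the slope against time.
4. If you also want upper tissue, feed three replicate sets at your planned dose and duration. Rinse, then measure labeled and unlabeled Phe and p-coumarate in consecutive 2 cm pieces. Include briefly dipped, rinsed stems, and repeat with better rinsing if they read high.
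5. If that profile is even and well above the dipped control, one calibration range will do. If it drops steeply, calibrate separately, first trying upper standards centered at one-twentieth of the basal concentration. For 0.3 mM, try 0.2–100 nmol/g fresh weight for labeled Phe and tenfold lower for labeled p-coumarate.

Take care over what you call the rate. At 1 mM, most labeled pools keep rising and the new lignin differs in composition. Feeding probably accelerates lignification as well. In your thesis, report the result as flux in a fed cut end.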